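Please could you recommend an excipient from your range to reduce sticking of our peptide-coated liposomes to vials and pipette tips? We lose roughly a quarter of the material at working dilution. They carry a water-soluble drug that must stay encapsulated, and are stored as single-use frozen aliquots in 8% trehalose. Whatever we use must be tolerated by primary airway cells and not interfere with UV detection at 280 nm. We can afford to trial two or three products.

I don't have a product range of my own, but my first choice from any supplier would be cell culture grade poloxamer 188. It reduces adsorption, absorbs very little at 280 nm and is generally gentler on membranes and cells than polysorbates. Try 0.01, 0.03 and 0.1% w/v in the working diluent. Add it only after thawing and leave your trehalose stock as it is, because surfactants can increase leakage during freezing and thawing.

Second, I would trial low-viscosity hypromellose at 0.01 to 0.05%. It coats surfaces with little tendency to disrupt bilayers and is also essentially transparent at 280 nm, so it is the better option if poloxamer causes leakage.

Spend the third trial on protein low-binding tubes and tips, which may be enough alone. If all three fall short, 2 to 5 mol% DSPE-PEG2000 in the bilayer can help, although it means reformulating and may mask your peptide. Skip albumin, which absorbs at 280 nm, and polysorbates or Triton, which put encapsulation at risk.

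Compare each option with your current procedure in triplicate, at working dilution and over your longest handling time. Five serial transfers into fresh tubes will exaggerate the losses and make differences easier to see. Measure total recovery against a matching excipient blank, dissolving the liposomes in a suitable alcohol first so that scattering doesn't inflate the reading. Check free drug by spin filtration or size exclusion, including after incubation at 37°C.

Choose the lowest concentration that gives about 90% recovery without extra leakage. Then confirm on your airway cells that the excipient alone leaves viability and, if relevant, barrier resistance unchanged, and that peptide-dependent uptake is preserved.

Put the diluent in the tube first, pre-wet tips with it and dilute just before use, since the surfaces are best coated before the liposomes reach them. If your peptide is cationic, avoid untreated glass too.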